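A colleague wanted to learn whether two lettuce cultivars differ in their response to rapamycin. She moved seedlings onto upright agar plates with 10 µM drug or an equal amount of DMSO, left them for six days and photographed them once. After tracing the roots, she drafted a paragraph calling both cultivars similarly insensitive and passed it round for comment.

Calling both cultivars insensitive could mistake a short response for a weak one. Rapamycin can stop inhibiting Arabidopsis roots on agar within two days, perhaps by precipitating, and subsequent growth swamps the effect. Whether lettuce behaves likewise needs checking, which one photograph cannot do.

She should repeat the experiment, marking tips at transfer and daily. For every cultivar and day, she should divide mean new growth on drug by mean new growth on DMSO. If these ratios rebound towards 1, she should compare the cultivars over the same days preceding the rebound.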